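An algal biochemist would naturally assume that concentrating culture medium makes a secreted sugar polymer easier to detect. Yet the enzymes used to detect diatom mannan can give no signal until it is purified, possibly because other retained polymers inhibit them.

Likewise, blood extracts washed with chloroform read low in an enzyme assay for oxidised glutathione, probably because some solvent stays dissolved in them. Standards that skip the wash escape this. Both preparations deliver interference along with the target.

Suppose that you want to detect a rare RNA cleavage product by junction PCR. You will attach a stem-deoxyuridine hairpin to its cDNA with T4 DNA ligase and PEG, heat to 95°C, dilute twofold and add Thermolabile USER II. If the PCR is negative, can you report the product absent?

We would call that result inconclusive. The completed ligation corresponds to those crude extracts, and USER II to their hindered enzymes. A rare cDNA can fall below detection because its hairpin never opens.

Expect only about 10% cleavage of ligated product in that tube, for reasons still unknown. Near-complete cutting of free adapter in ligation buffer offers no reassurance. Column-purify first, which sacrifices about 9% but allows about 86% cleavage. Digest in fresh CutSmart with 2 U USER II at 37°C for 15 minutes, then purify again. Retain the stem deoxyuridine, which outperforms a loop position, and confirm opening on a ligated cDNA mimic before interpreting a negative.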